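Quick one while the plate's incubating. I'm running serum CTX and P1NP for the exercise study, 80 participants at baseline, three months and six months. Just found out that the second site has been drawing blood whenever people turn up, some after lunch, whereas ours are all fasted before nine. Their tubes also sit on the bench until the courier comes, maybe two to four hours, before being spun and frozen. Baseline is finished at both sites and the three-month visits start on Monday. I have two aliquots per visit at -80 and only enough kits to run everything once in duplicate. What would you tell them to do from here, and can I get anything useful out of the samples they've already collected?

From Monday, have them match your site: overnight fast, draw before nine, clot for 30 minutes, then spin and freeze within an hour or so. Both sites should avoid hard exercise for 24 hours beforehand and log meal, draw, spin and freezing times. If they can't spin promptly, keep the tubes chilled after clotting and book an earlier courier.

Their baseline P1NP should be usable, since it is little affected by food, time of day or a few hours on the bench. Their baseline CTX is the real loss. It falls substantially after eating and into the afternoon, so switching to fasted mornings will create an apparent rise, and I wouldn't trust a correction factor. The bench delay is the smaller problem.

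Ask now for their baseline draw times and fasting status, because any fasted early samples may be salvageable. Analyse P1NP across both sites, adjusting for site, and base the main CTX analysis on yours. Their three- and six-month CTX can still support a secondary comparison between arms, if you have a randomised control group. Write that plan down before looking at results.

Hold the remaining assays until six months so that each person's three visits share a plate and kit lot, and leave the second aliquot frozen. Skip their unfasted baseline CTX samples, and use those wells for repeats and a pooled serum control on every plate.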